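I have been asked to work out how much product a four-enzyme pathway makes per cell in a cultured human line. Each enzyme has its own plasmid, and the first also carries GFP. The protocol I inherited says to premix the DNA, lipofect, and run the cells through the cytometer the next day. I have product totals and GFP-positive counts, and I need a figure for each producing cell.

My denominator should be cells expressing all four enzymes, and GFP reports on only one. Lipofection delivers thousands of plasmid copies per cell, yet perhaps only a third of expressing cells will detectably express all four. Extra DNA is likely to add toxicity without closing that gap.

So I need a distinguishable reporter on every plasmid, clear of any product fluorescence. I will compensate with single-plasmid transfections and set each threshold on cells given every plasmid except that one. Then I will count live singlets above all four thresholds, divide product by that count, and report the any-positive fraction separately.

For the existing data, I can only estimate. If the plasmids behave alike, roughly 40 to 65% of my green cells may be complete, so dividing by all of them would understate output about 1.5- to 2.5-fold. That range rests on narrow evidence, from one cell line and one lipid reagent, and efficient transfection may do better. A parallel four-color transfection will tell me where my own cells fall.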